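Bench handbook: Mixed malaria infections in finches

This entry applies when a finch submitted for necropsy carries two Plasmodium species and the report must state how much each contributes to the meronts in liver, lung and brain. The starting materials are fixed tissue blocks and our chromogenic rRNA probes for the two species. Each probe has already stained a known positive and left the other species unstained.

The customary calculation divides each species' count by the two counts combined. However, a probe can pass its controls and still miss meronts in co-infected tissue, so this inflates the better-detected species. Steps 1 and 5 matter most.

1. Cut four consecutive thin sections from every block. Use the first species probe, a genus probe, the second species probe, and haematoxylin and eosin, in that order. Never omit the genus section, because agreement in one finch does not vouch for the next.

2. Treat several single infections of each species likewise. Divide species-probe density by genus-probe density to estimate relative sensitivity, which a merely positive slide cannot show.

3. Count meronts per unit area in matching regions, recording species densities A and B and genus density G. Leave out blood stages, which sit inside vessels and are no larger than blood cells, because they are not tissue meronts.

4. Count repeated genus sections to learn how much disagreement sampling alone causes.

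5. Report A/G, B/G and the unassigned fraction, 1 − (A + B)/G, for each organ. Never share out unassigned meronts proportionally, since they could all belong to one species.

6. Use A/(A + B) if the sum matches G within sampling variation. A clear excess calls for checks on cross-hybridization and weak genus staining. With a shortfall, give the first species' share as A/G to 1 − B/G, and claim predominance only if the lower bound clearly exceeds half.

7. Divide densities by control sensitivities only if these are stable across specimens and the corrected sum matches G. Otherwise, keep the ranges and consider probing another rRNA region.

These calculations are reasoned but unvalidated, so check that the ranges cover the known answer in single infections. They fail if a third species is present or the genus probe favours one species. Without a genus section, report detection only, since sparse labelling may reflect the probe.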